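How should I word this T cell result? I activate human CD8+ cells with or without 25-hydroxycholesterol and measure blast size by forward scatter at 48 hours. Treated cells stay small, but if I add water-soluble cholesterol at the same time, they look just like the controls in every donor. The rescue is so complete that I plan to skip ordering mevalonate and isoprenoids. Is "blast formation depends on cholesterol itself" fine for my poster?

Your two sterols share a well, and you haven't checked that the inhibitor still works there. Soluble cholesterol can switch the SREBP-2 targets repressed by 25-hydroxycholesterol back on. Cancelling the treatment would also give a complete rescue. Whether this happens in your CD8+ cultures needs testing.

Collect RNA from vehicle, each sterol alone and the mixture, matched by donor. Run LDLR, HMGCS1, FDFT1 and DHCR7, compute 2^(−ΔCt) using target Ct minus reference Ct, and divide by the donor's vehicle result.

Large blasts with the genes still repressed would suggest that cholesterol really bypasses the block. If the genes come back too, you can't separate cholesterol delivery, renewed synthesis and neutralisation of the oxysterol. Your poster should then read, "Cholesterol counteracted 25-hydroxycholesterol, and blast size tracked biosynthetic gene expression."

I would still place that order. Try atorvastatin around 5 µM with and without 250 µM mevalonate, then see whether farnesyl or geranylgeranyl pyrophosphate reverses any statin effect. Measure the cells' cholesterol before calling them depleted.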